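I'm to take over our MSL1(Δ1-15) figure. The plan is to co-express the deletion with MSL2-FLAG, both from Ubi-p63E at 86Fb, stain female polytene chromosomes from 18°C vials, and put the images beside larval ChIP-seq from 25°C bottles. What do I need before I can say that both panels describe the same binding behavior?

I need comparable protein levels. With wild-type MSL1, this transgene pair gives adult msl-1-null females more of both proteins at 18°C than at 25°C, although GAL4/UAS would have me expect less. That's unproven for my deletion and for larvae, so I'll split a cross between the incubators. I'll blot sex- and stage-matched glands and ChIP tissue for both proteins, using twofold dilutions on one gel and normalizing to total protein. Similar levels let the plan stand. If a difference repeats in a fresh rearing, I'll first try making both panels at 25°C.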